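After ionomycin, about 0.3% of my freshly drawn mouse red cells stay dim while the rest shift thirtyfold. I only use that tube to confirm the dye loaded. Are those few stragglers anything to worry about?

Those few cells are nothing to worry about. A thirtyfold shift in 99.7% of events shows that the dye loaded and the ionomycin worked, which is all you need from that tube.

A small dim remainder is normal. It usually consists of a few damaged or poorly loaded cells, ghosts, platelets or debris inside the gate, or carryover from the previous tube if you're using a cytometer. At 0.3%, they won't meaningfully affect your median, so there's no need to identify them or change the protocol.

Carry on, and jot down the percentage responding in each run. I'd only look again if the dim fraction rose to several percent, starting with how well the cells were mixed when the dye and ionomycin went in.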